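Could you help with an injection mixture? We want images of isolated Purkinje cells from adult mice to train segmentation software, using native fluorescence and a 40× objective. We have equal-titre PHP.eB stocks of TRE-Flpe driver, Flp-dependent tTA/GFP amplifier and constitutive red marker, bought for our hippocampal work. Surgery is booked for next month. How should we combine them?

You are moving a triggered system to a new target, so be wary of bringing its usual strength along. An input that comfortably activates one responder can leave another at background. Hydrogenase enzymes on gels are an example: some forms stain under dilute hydrogen, while others show only under the pure gas, probably because they need more to become active.

Your limiting input is the driver. At hippocampal ratios of 1:10,000–1:1,000, expect infected Purkinje cells to remain almost entirely without GFP, leaving you no training images.

They happen to need 30–300 times more driver, probably because the leak that starts feedback differs between cell types. Begin at 1:30, using 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker. Also make 1:10 and 1:100 by altering the driver alone. Don't thin the labelling by diluting everything, as activation falls nonlinearly with genomes per cell. Inject 250 nl, wait three weeks, and pick the mixture giving separate arbors slightly away from the centre.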